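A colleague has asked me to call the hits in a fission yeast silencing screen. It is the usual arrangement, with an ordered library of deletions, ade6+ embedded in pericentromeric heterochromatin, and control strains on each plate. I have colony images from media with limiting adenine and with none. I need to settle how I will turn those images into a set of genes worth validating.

These phenotypes arise when silencing weakens and cells make more Ade6, so they accumulate less red pigment and grow without added adenine. Severe loss shows clearly either way. Pinkness, though, may have other causes, and it enriches poorly for silencing genes compared with partial growth. I'll divide growth without adenine into four levels (strong, intermediate, slight and wild type) and validate the upper two, with no colour filter or reserved pink places. The supporting evidence is modest, so I'll also work out what fraction of each level is already known to affect silencing.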